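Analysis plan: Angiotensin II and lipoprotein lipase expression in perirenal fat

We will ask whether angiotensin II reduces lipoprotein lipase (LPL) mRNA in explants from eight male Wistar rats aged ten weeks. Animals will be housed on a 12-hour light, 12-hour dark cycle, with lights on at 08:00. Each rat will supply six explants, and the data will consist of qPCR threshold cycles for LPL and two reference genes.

Eligible tissue will come from rats with uninterrupted access to food, euthanized at 14:00. This condition takes priority because the hormone suppresses LPL mRNA in fat collected from fed rats 6 or 12 hours after lights-on, but not detectably at lights-on, at mid-dark or after a 12-hour fast. Routine fasting or collection at 08:00 could therefore produce a false negative that no statistical adjustment would repair.

Preculture will last two hours for every explant. We will not rely on a longer rest to equalize donors, as the influence of collection time after about two days in culture remains uncertain.

Three explants per rat will receive vehicle and three will receive 1 µM angiotensin II for 12 hours. We will average reference-normalized threshold cycles within each arm, subtract vehicle from treated for each rat, and report the mean difference with its 95% confidence interval. A positive difference indicates suppression.

Conclusions will cover explant mRNA at a dose far above circulating levels. If suppression is absent, we will audit food access, depot identity, peptide and explant health before declaring the hormone inactive.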